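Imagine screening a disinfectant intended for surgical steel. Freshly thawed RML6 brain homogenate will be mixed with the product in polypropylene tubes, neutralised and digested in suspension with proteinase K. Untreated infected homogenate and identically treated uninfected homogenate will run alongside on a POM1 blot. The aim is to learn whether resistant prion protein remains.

**When can resistant prion protein lack its usual shift?**
It can do so after being dried onto steel and digested there.

**Does that apply to this screen?**
No. The product is meant for steel, but the sample stays liquid in plastic tubes, so the resistant core should run about 6–8 kDa below undigested protein.

**How should the lanes be read?**
If the untreated infected sample fails to shift, or uninfected samples keep their bands, adjust the digestion and repeat. Otherwise, identify remaining resistant protein by its shifted core, as usual.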